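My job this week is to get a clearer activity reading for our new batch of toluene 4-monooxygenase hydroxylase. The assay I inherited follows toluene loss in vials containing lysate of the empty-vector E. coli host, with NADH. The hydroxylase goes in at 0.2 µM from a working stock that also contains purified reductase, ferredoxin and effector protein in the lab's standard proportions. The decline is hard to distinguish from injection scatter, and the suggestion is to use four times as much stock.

Is there any reason more would make things worse? There would be if a fixed amount of lysate had to provide the partners, since spare hydroxylase could then tie them up and reduce the number of working complexes. Here, though, all three partners are in the stock. Four times the hydroxylase brings four times as much of each, so its ratio to lysate protein sets no limit. I'll take the suggestion.

I'll make up triplicate vials at 0.8 µM hydroxylase, adjusting the buffer so that liquid volume, headspace and lysate stay the same. Vials without stock will account for leaks and uptake by the septa. After the toluene has equilibrated, I'll start with ample NADH and sample early enough to catch the straight part of the decline, before toluene or oxygen runs low.

Then I'll convert peak areas to total toluene per vial using standards with the same liquid and gas volumes, subtract the background loss and divide by the milligrams of hydroxylase. I'll record the component concentrations beside the result so that the next batch can be measured the same way.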